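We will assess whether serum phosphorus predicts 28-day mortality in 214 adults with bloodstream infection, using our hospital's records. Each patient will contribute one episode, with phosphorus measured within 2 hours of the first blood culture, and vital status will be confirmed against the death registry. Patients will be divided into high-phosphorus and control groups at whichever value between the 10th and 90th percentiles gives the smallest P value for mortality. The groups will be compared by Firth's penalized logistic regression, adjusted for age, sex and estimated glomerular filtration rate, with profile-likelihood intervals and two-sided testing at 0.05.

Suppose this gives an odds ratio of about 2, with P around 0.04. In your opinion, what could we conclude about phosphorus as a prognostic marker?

Let's start with where that P value comes from. We slide a cutoff across the middle 80% of the phosphorus values, test mortality at each position and keep the best result. Then we test that same split on the same deaths as though we had chosen it in advance. Even if phosphorus were unrelated to death, we would have given chance dozens of opportunities to produce a difference.

How much does that matter? Neighbouring cutoffs share most of their patients, so the tests are far from independent. Even so, searching from the 10th to the 90th percentile yields a minimum P below 0.05 roughly 40% of the time when there is no association. We would need a nominal P of about 0.002 to reach a true 5% level, and our 0.04 corresponds to something like 0.4. The exact figure depends on ties and on whether the search used the adjusted model, but we are unlikely to be anywhere near significance.

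The odds ratio suffers from the same selection. We picked the split where the groups looked most different, so 2 is probably an overestimate, and with 214 patients it is about the size that noise alone could deliver. Firth's penalty reduces small-sample bias for a given model, but neither it nor the profile-likelihood interval accounts for our search. Adjusting for age, sex and kidney function doesn't undo it either.

So we could not conclude that phosphorus predicts mortality, or that we had found a useful threshold, although we would not have excluded a real association. We should model phosphorus continuously with the same covariates, using a prespecified three-knot spline because both low and high values may carry risk, or else fix a clinical cutoff beforehand. If we keep the search, we need a permutation test that repeats the whole procedure, and validation of the chosen threshold in new patients.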